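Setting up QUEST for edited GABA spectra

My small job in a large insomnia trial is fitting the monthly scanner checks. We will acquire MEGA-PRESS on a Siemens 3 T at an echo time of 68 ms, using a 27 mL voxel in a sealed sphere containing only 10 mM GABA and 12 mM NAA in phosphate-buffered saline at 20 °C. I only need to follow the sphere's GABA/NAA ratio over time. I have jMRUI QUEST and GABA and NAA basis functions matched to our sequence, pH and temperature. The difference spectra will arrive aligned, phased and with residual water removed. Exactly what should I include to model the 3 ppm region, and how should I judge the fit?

I have 10 mM GABA in 27 mL, several times the brain concentration, and phantom lines should be narrow. Noise is therefore unlikely to limit me. Small mismatches in shape will probably be more visible than noise, so demanding a perfectly featureless residual could make me reject useful fits.

What else could contribute at 3 ppm? In brain, co-edited macromolecules can supply around half the signal, but this sphere contains none. It also has no homocarnosine, and no creatine to leave a subtraction artefact. An extra broad peak would have only real GABA to absorb. The same goes for QUEST's background estimation, particularly since residual water has already been removed.

NAA's aspartyl signals near 2.5 and 2.7 ppm lie roughly 40 Hz or more away, well beyond linewidths of a few hertz, and its basis function already covers them. The editing pulse near 1.9 ppm also hits the NAA singlet, giving a large inverted peak at 2.0 ppm, so my denominator is available in the same spectrum. Temperature and pH could alter the multiplets, but my basis is matched for both.

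Could the ratio wander for other reasons? Relaxation weights the two compounds differently, but that factor stays constant at fixed timing and temperature. Fitted damping should accommodate ordinary shim variation. Frequency drift can change editing efficiency even after alignment, but that is scanner behaviour I want these checks to reveal.

I'm confident that the GABA basis alone should model 3 ppm, fitted alongside NAA, with no macromolecule component, extra Gaussian or background term. I'll fit amplitudes, small frequency shifts and damping with identical settings each month. I'll accept fits that reproduce the GABA multiplet and inverted NAA peak, with residuals near noise or within a few percent of peak height, and Cramér–Rao bounds of a few percent or less.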